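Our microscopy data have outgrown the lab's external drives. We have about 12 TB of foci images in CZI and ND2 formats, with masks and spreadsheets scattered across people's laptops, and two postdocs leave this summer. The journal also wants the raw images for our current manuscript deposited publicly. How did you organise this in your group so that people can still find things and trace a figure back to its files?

I don't have a group of my own, but I'd put everything on backed-up institutional storage, with one ID per experiment linking images, analysis and figures. Start with the departing postdocs, since their knowledge is the hardest thing to recover.

1. Ask IT for about 25 TB with snapshots and an off-site copy. Transfer the drives and laptop files, verifying checksums before deleting anything.
2. Give each experiment a folder named by date, initials and number, containing raw, masks, analysis and a README. Keep the CZI and ND2 originals read-only, with their names unchanged.
3. Maintain one shared index listing ID, owner, cell line, treatment, channels, notebook reference and location.
4. For each paper, keep a sheet linking every panel to its raw files, masks, measurements and analysis version.
5. Deposit the manuscript's images in the BioImage Archive, which is free and accepts native formats. Start now, as annotation and upload take time, and you can delay release until publication. Zenodo also works for sets under 50 GB.

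OMERO adds useful browsing and tagging if your institution already runs it, but I wouldn't take on maintaining a server this summer.

A month before each postdoc leaves, have someone else rebuild one of their figure panels using only the shared files. Any gaps will surface while they can still fill them.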